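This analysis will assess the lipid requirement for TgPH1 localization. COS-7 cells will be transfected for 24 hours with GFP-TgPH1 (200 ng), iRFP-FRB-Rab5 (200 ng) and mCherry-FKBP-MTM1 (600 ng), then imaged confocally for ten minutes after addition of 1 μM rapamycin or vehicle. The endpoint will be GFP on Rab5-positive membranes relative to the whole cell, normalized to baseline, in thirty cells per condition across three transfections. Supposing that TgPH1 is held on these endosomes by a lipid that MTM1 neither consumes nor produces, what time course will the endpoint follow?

Let's start with the clocks. Rapamycin should recruit MTM1 within roughly a minute, and endosomal PI3P and PI(3,5)P2 should fall over the next few minutes. By our premise, neither holds TgPH1, and the products, PI and PI5P, don't either. Any change would need an indirect route.

Could we crowd the probe off? Suppose, roughly, that we have one to three thousand FRB anchors per square micrometre, each recruiting a protein with a 50 nm² footprint. That covers about 5 to 15% of the surface, and the anchors cap recruitment however much MTM1 we express. Substantial displacement would need much denser packing, especially as the fusion sits on a flexible tether.

What about rapamycin itself? A micromolar solution supplies around a nanomole per millilitre, against roughly picomoles of binding protein in the dish, so it won't run out. It will inhibit mTORC1, but we have no particular reason to expect that to strip an unrelated lipid anchor within ten minutes.

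Finally, losing PI3P can change endosome shape and traffic. That could cause some drift, but wholesale changes in membrane composition should generally be slower than direct hydrolysis, and our Rab5 mask follows the compartment. Uniform bleaching largely cancels in the ratio.

We therefore expect an essentially flat trace, staying near 1.0 for the ten minutes and overlapping vehicle. Seeing mCherry arrive on the endosomes, and a PI3P probe leave in parallel cells, would confirm that the enzyme worked while TgPH1 stayed put.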